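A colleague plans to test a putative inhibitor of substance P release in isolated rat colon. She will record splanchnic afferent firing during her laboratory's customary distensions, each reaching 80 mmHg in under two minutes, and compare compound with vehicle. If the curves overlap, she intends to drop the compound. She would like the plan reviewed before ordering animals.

The rule for dropping the compound needs a check first. In healthy mouse colon ex vivo, firing on a similar brief ramp is not detectably reduced by the NK1 blocker aprepitant or by cromolyn, which inhibits substance P release. Both lower the overall response by about a third on a slow ramp to 120 mmHg. Whether rat colon behaves this way isn't established, but overlapping curves would say little if receptor blockade also changed nothing.

She should compare 10 µM aprepitant with vehicle, in separate preparations, on both her customary ramp and a slow, high-pressure one. The mouse conditions provide a starting point: atropine and nifedipine at 10 µM each, two reference ramps to 40 mmHg, then treatment maintained through one ramp to 120 mmHg, all filled at 1 mL/h. She should scale baseline-subtracted firing to the second reference peak and compare areas under the curves.

Inhibition on the slow ramp alone would mean her customary protocol misses NK1-dependent firing. She should judge her compound on a ramp where aprepitant clearly works.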